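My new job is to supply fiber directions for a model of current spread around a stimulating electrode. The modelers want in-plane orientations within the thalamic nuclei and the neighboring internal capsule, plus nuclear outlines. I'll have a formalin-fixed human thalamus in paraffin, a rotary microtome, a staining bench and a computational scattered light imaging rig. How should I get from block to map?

I can image at several points during processing, and the tissue will be filled with something different at each. That matters for any method that relies on scattering, because the signal comes from boundaries between refractive indices, and the filler forms one side of many of those boundaries.

Optics alone won't tell me which stage is best. The practical finding, still thinly supported, is that sections in paraffin scatter strongly and reveal orientations in gray as well as white matter, probably because wax makes fine fibers stand out. After xylene, only white matter stays above the noise, and a stain retrieves some of the gray. If I dewaxed by habit, I'd deliver a convincing capsule beside nuclei that seemed largely directionless, and the modelers might treat them as conducting equally in all directions.

I'll therefore take orientations from the waxed section, and outlines later. I'll cut at about 5 µm, float onto glass, dry below the melting point and clean the bare glass. With the light at about 45°, I'll record a full turn in 10° steps at a single exposure chosen on that slide. After diffuser correction, peaks roughly 180° apart will give the orientations. Only when the nuclei show coherent patterns across adjacent sections will I remove the wax, stain and rescan for the outlines.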